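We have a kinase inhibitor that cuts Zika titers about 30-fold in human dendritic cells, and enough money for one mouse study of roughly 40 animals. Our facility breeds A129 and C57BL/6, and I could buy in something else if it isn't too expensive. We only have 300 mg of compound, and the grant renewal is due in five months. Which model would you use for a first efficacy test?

I'd use your A129 mice with viremia as the endpoint, since they are cheap and reliably infected, provided the compound works without type I interferon. Your dendritic cells have that pathway and A129 mice don't.

1. Spend two weeks comparing antiviral activity in bone marrow dendritic cells from both strains. Activity in A129 cells clears both the interferon and species questions.
2. Use six mice for tolerability and tail-bleed pharmacokinetics, aiming for free troughs above the EC90.
3. Randomize the rest to vehicle, low dose and high dose (ten each), with four on a positive control such as 7-deaza-2'-C-methyladenosine.
4. Infect at five to six weeks old with your established challenge, typically about 1,000 PFU subcutaneously. Start dosing a few hours beforehand, measure viremia on days 2 and 3, and collect spleen and brain on day 5.

For 20 g mice, 15 and 50 mg/kg twice daily for five days takes 130 mg, leaving enough for the pilot and formulation losses.

If activity requires interferon, buy human STAT2 knock-in mice and use a mouse-adapted strain, checking availability now. Untreated C57BL/6 mice barely support Zika, and giving them IFNAR1 antibody recreates the A129 problem. If the compound fails in both strains' cells despite good infection, more human donors and a kinase knockdown would serve the renewal better.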